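The genetic driver Atoh1-CreERT2 is meant to label Merkel cells, the touch sensors of mouse skin, so that their activity can be recorded. In the mouth it can label mostly other cells. These respond to pressure too, and Merkel cells get the credit unless a separate stain, for keratin 8, establishes identity. A label's selectivity is known only where someone has examined it.

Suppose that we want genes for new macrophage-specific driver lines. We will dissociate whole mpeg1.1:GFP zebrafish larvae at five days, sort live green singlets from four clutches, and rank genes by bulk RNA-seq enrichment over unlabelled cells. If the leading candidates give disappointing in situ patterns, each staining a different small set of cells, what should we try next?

One label is choosing cells from every tissue at once, so any lineage that shares it joins the sample. GFP corresponds to the Atoh1 driver, and the enriched transcripts to the pressure responses: they are real, but may belong to other cells. Deeper sequencing would nominate the same misleading candidates.

Even at five days, this sort includes metaphocytes, dendritic-like cells, NK-like cells and neutrophils. They transcribe *mpeg1.1* themselves, so stricter autofluorescence gating won't remove them. Repeat the screen with independent evidence of identity.

1. Cross in a red *mfap4* reporter and, if possible, a neutrophil reporter in a third colour.
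2. Collect green and red double-positive cells, excluding labelled neutrophils.
3. Validate this gate by qPCR against GFP-only and total GFP-positive cells. Levels of *cldnh*, *flt3*, *eomesa*, *mpx* and *rbp4* should fall.
4. If they don't, choose candidates from the macrophage clusters in single-cell data.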